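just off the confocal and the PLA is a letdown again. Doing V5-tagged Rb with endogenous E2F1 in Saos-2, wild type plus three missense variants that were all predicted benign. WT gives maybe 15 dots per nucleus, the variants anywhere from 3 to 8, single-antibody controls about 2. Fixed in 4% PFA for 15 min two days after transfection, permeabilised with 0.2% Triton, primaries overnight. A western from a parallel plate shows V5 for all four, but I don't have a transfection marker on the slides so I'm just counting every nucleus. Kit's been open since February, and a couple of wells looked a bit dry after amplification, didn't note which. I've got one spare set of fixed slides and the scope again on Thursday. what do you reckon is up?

My bet is uneven transfection. Counting every nucleus averages expressing cells with background, and a western can't tell you what fraction expressed on the slides. Drying comes next, since it can distort counts well by well. Three benign predictions all being wrong is less likely, and the WT signal suggests the kit works.

Before Thursday, plot dots per nucleus from your existing images. Fewer positive nuclei with WT-like counts points to transfection, while patchiness towards well edges suggests drying. A uniformly weaker positive population means lower expression or binding.

Run the spare slides with a V5 counterstain. After amplification, add a fluorescent secondary against the V5 antibody's host, about 1:500 for 30 to 60 minutes in a free channel, then do the final washes. Keep the chamber humid, cover wells fully and note any that dry. Choose nuclei by V5 without looking at the dots, take z-stacks at fixed settings, and compare at least 50 per construct at matched V5 intensity. Check that V5 is nuclear, too.

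If the gap closes, it was transfection or expression. If it persists, confirm with fresh transfections and a co-IP before blaming the variants. Blot that precipitate for phospho-Rb too, since a variant could lose E2F1 indirectly by being more phosphorylated, though that's a long shot in Saos-2. Should the counterstain fail, repeat with H2B-GFP as a tenth of the DNA.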